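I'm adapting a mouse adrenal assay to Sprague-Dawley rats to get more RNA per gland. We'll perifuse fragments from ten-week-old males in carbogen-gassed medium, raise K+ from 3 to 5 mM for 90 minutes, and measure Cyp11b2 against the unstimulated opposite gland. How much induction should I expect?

You are borrowing a stimulus while changing the donors. A mild challenge that suffices for tissue from one population can do nothing in another, so the effect size may not travel with the recipe.

Besides species, your choice of sex could matter. In C57BL/6 mice, this step roughly doubles Cyp11b2 mRNA in female fragments but, on limited evidence, leaves male ones unchanged. The cause is unknown. Female rat adrenal cells are also more sensitive to potassium, so I suspect you will see little induction, and could wrongly decide that rats are unsuitable.

In mice the answer is to use females. In rats, settle it by running both sexes side by side, after the mouse protocol's overnight potassium-deficient diet, whose necessity is untested. Analyze them separately, using a shift of about one qPCR cycle as your benchmark. If only females respond, build the assay on females.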